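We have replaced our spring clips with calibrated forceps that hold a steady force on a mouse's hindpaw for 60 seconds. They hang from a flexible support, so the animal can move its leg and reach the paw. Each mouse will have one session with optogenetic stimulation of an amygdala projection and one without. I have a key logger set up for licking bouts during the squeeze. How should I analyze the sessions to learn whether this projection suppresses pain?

Add a key for paw shaking, and keep recording once the forceps open. Your instrument still delivers a sustained pinch, and an intensely responding mouse may shake the paw at the expense of licking it. Fewer licking bouts could therefore mean either less pain or more.

Counterbalance the session order. Film an unpinched baseline under each light condition, the 60-second squeeze, and five minutes afterward, checking in pilot animals that controls recover within that window. Mark when every shaking or licking episode begins and ends, and report seconds and bouts.

Make three planned comparisons within mice: shaking time during the squeeze, licking during the squeeze, and licking after release. If stimulation increases shaking and prolongs licking after release, it has heightened the response, even if licking under the forceps drops. Suppression requires a decline with no substitute behavior, including jumping or escape, and normal open-field movement.

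The idea that shaking crowds out licking rests on limited evidence, so inspect your bout timelines to see whether shaking fills the gaps between licking episodes.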